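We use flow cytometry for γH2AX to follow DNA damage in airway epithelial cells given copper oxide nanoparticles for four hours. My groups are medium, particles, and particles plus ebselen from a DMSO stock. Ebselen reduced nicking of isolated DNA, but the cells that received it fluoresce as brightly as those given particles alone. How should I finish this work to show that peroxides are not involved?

You first need two groups without particles: ebselen in DMSO, and DMSO alone. Either could generate a signal that replaces the damage being prevented. Isolated DNA cannot reveal this because it has no metabolism, membranes or nucleases.

Such artefacts can be large. Carboxy-PTIO, another scavenger that protects plasmid, can by itself bring lymphocyte comet damage to around 60%, although it can lower γH2AX in other cells. Results vary between systems, so only your controls can settle this for ebselen.

Match the concentrations, four-hour incubation, temperature and staining, and include medium and a positive control. If either addition lifts γH2AX beyond replicate scatter, reduce it and recheck protection of isolated DNA, or choose a water-soluble alternative.

Next, run scavenger and vehicle at zero and several nonsaturating particle exposures, three times independently. Inspect the raw curves. Provided both begin low and together, divide the increase with scavenger by the increase with vehicle and subtract that ratio from one to obtain protection. Corroborate it with a direct peroxide measurement. Your present groups leave the peroxide question open.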